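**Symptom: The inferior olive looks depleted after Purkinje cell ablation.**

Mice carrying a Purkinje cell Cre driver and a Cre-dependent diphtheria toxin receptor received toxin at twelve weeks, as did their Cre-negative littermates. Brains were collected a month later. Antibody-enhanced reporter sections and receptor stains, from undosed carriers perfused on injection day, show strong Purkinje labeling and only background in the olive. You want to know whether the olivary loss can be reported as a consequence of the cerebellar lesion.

**Likely cause:** Olivary neurons are degenerating after losing the cells they innervate.

**What to rule out:** Direct killing can pass for secondary loss when the expression map comes from a later age than the injection. Fluorescence can fade despite permanent recombination, and cells need little receptor to die. That situation calls for a new map at the dosing age, daily death stains, and separate lesions of the intended and unintended populations.

Your map was made on injection day. It covers the olive and shows neither faint reporter nor receptor there, so it already describes the tissue the toxin met. Go ahead with the ordinary analysis.

**Procedure:**

1. Code the slides so that the person counting does not know the genotype.
2. Confirm the intended lesion by counting calbindin-positive Purkinje cells per unit length in matched lobules. Check a Nissl stain to distinguish missing cells from reduced marker expression.
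3. Sample sections at regular intervals through the whole olive, beginning at a random position. Estimate total neuron number by stereology, since shrinkage can make density misleading.
4. Count a comparison nucleus that was also unlabeled on injection day and has no major cerebellar connections. A deficit there would suggest a processing problem or a more general effect.
5. For each region in each mouse, calculate 100 × count / mean count in toxin-treated Cre-negative littermates. These controls account for effects of the injection that do not depend on Cre.
6. Report group means and their uncertainty, treating each mouse as one replicate.

**Interpretation:** If Purkinje cells and olivary neurons are depleted while the comparison nucleus is preserved, report the olivary loss as secondary to the ablation. State the age of the mapping animals in your methods. The counts do not distinguish loss of trophic support from other consequences of the lesion, so leave that mechanism open.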